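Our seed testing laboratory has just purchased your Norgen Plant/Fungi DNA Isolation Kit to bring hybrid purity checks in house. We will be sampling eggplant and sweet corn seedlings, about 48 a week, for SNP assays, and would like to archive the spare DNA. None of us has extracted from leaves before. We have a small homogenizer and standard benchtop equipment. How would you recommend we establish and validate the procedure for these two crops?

I would use one basic procedure for both crops and validate it on known parents and hybrids before reporting any lots. Young leaves of both usually extract well, although eggplant browns more readily.

Practice on six seedlings per crop first:

- Collect about 50 mg of young leaf onto ice, from corn at 7 to 10 days and eggplant at its first true leaf. Clean tools between plants.
- Homogenize in the kit's lysis buffer until no fragments remain. Cut corn into short pieces first, as its fibers resist grinding.
- For eggplant, try the ten-minute lysis at about 25 °C. With this kit, broadleaf crops often give more and cleaner DNA unheated, possibly because heat releases polysaccharides that hinder column binding. Keep the standard 65 °C for corn, since grasses may yield less without heat.
- Otherwise follow the kit insert, including RNase treatment, and confirm that ethanol has been added to the wash concentrate. Keep the drying spin, since residual ethanol inhibits PCR.
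- Elute in about 100 µL and quantify, preferably by fluorescence. Aim for A260/A280 of 1.7 to 2.0, and dilute a portion to your assay's range, commonly 5 to 10 ng/µL.

Eggplant is not certain to benefit, so before fixing its procedure, split about ten homogenates equally between 25 and 65 °C and compare yield and A260/A230.

Low yield usually calls for better grinding. For brown eggplant extracts or clogged columns, halve the tissue and get it into buffer faster. If a failed sample amplifies at a tenfold dilution, inhibitors are responsible.

For validation, choose at least two SNPs per hybrid at which the parents are fixed for different alleles. Test about eight plants of each parent and 24 known hybrids, then a blind panel with parental seedlings mixed in to mimic selfs. Repeat with another operator on another day, and compare a lot with an outside laboratory or grow-out. Reasonable criteria are at least 95% calls, 99% replicate agreement and every planted off-type detected. Routine runs should include both parents, a hybrid, an extraction blank and a no-template control.

Archive undiluted DNA in screw-cap tubes at -20 °C, separately from working dilutions.

Finally, check your numbers. With controls, 48 samples will use up a 50-prep kit weekly, so reorder now. Also, finding no off-types among 48 plants only demonstrates about 94% purity with 95% confidence. Supporting 98% takes about 150 plants, at which point a 96-well method is more practical.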